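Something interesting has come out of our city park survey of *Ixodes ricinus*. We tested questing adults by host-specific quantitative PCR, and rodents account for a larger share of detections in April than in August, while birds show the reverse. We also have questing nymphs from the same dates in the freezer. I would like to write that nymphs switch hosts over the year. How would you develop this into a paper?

Hold back the switching claim, because your adults carry a mixture of two feeding stages. What a larva ate can still be amplified two molts later, overall about as often as what the nymph ate, and sometimes as the sole result. Mark all adult hosts as stage unresolved, and retain pairs if controls and probe specificity are sound.

Collection date also does not tell you when those ticks fed. DNA generally fades after molting, at a pace that can vary by host, and the larval contribution may shrink as adults age. Your pattern could appear with no change in feeding.

Assay the frozen nymphs to estimate larval hosts, running all extracts in triplicate. For each stage and date, report the detection rate and each host's detections divided by all host detections, counting a host once per tick. Then test switching directly by collecting nymphs from rodents and birds through the season.

The underlying evidence is scant and labs differ, so check it by rearing ticks on contrasting bloods and assaying the adults at several ages.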